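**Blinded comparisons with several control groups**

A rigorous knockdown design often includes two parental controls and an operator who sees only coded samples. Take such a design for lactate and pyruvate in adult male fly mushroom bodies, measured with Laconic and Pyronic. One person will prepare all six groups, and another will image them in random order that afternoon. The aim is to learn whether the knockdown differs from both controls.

Live imaging makes this handover awkward and is unnecessary, because both sensors still report genotype differences in briefly cold-fixed mushroom bodies. Dissect every group in PBS, fix identically in ice-cold 4% paraformaldehyde for 30 to 45 minutes, then mount and code the slides. Measure each lobe's YFP/CFP after unmixing background and autofluorescence; a higher ratio means less metabolite. Living preparations are reserved for dynamics and claims about resting levels. For this design, decode the slides, compare the knockdown with each background-matched control, and report relative differences in fixed tissue.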